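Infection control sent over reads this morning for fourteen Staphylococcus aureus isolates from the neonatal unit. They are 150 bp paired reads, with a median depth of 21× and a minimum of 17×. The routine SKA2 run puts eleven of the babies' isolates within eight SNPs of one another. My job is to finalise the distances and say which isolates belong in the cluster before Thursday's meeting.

Erroneous k-mers mostly occur once or twice, whereas genuine ones pile up around the true k-mer coverage. At 21×, after read ends and low-quality bases take their share, much of that pile may lie below the default minimum count of 5. Those eight SNPs are probably an underestimate, and some of the eleven may not belong together.

I'll locate both piles with `ska cov`, using the build's k and including the 17× isolate. It fits w·Poisson(1) + (1−w)·Poisson(c), with error fraction w and true coverage c. After checking the fit, I'll favour the valley between the piles for sensitivity, and redo `ska build` from the reads, likely with `--min-count 3`.

Next I want `ska nk` to show roughly 2.8 million split k-mers each. Far fewer suggests continuing loss, and far more suggests noise or contamination. Then I'll recalculate distances, review pairwise missing sites and see whose membership changes between thresholds. Borderline isolates go to read mapping.

Multiplying the old distances won't do, because losses vary between pairs. On Thursday I'll give depths, the threshold and a caveat of roughly 10% missed SNPs.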